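A mouse given a high dose of ivermectin sleeps less. The drug is used to silence neurons carrying an engineered channel, but this sleep loss occurs without the channel too, so the targeted neurons can falsely appear to promote sleep.

Gadolinium, used to measure a sodium leak in neurons, appears also to block an opposing current, making the leak look too small. Both subtractions contain more than the intended target.

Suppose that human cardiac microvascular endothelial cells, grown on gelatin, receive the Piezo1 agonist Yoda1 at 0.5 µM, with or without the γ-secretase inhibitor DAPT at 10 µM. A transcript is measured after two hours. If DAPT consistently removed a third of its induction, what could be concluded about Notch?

Again a contribution is being read from the difference made by one compound, which sums all of that compound's actions. Notch corresponds to the silenced neurons or the leak. The additional action is on Yoda1-evoked calcium entry, which this dose of DAPT lowers by roughly 30%. As with ivermectin, and unlike gadolinium, the error inflates the target's role: a calcium-driven gene could lose a third of its induction without involving Notch.

The result alone would therefore implicate neither Notch nor γ-secretase. Nor can the percentages be subtracted, since transcription need not follow calcium linearly. Measure calcium with DAPT present, and repeat using 5 µM GI254023X, which inhibits ADAM10 and suppresses Notch1 cleavage with no detectable loss of entry. Infer pathway dependence if that treatment also reduces induction while sparing calcium.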